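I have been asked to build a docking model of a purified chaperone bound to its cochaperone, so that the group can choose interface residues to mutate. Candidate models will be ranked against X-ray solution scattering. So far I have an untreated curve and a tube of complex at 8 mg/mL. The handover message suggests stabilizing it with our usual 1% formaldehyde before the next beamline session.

My mutation choices will inherit any error in that curve. That dose suits cells, but it can aggregate or disrupt an isolated complex within 10 minutes, making me favor oversized models. I'll try fresh BS³ cross-linker at 1 mM for 30 minutes in amine-free buffer, then add Tris, pH 8, to 50 mM. Scattering usually survives an hour at 1-10 mM, whereas even 0.1% formaldehyde buys only about 20 minutes. That guidance rests on few proteins, so before docking I'll overlay treated and untreated curves and discard preparations with extra low-angle signal.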